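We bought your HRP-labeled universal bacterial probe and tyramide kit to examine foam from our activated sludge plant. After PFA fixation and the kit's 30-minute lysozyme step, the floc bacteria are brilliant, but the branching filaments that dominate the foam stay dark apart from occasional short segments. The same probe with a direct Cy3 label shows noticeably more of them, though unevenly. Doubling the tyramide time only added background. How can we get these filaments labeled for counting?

Your filaments are most likely mycolata, such as Gordonia, whose waxy walls exclude the bulky HRP probe. The better result with the much smaller Cy3 probe points to permeability, so return to the original tyramide time and strengthen the pretreatment.

- Fix fresh foam in 50% ethanol without PFA and store it at -20°C. Crosslinking makes these walls harder to open. If you need PFA, limit it to about 30 minutes.
- Digest with 10 mg/mL lysozyme for 60 minutes at 37°C, then with 60 U/mL achromopeptidase in 10 mM Tris and 10 mM NaCl, pH 8, for 30 minutes at 37°C.
- If labeling stays patchy, add mild acid hydrolysis before the enzymes, since neither attacks the mycolic acids shielding the peptidoglycan. Try 1 M HCl for 10 and 30 minutes at 37°C. This is also worth trying on your existing PFA samples.

On the next run, compare lysozyme alone, both enzymes, and acid plus both enzymes for each fixative. Include a nonsense HRP probe and a no-probe control, and keep the peroxidase quench. Use coated slides and embed in 0.1 to 0.2% low-melting agarose to limit cell loss. Choose the mildest treatment that lights up filaments along their length, comparing against phase contrast and DAPI. It may lyse some floc bacteria, so count those on a separate slide with your current protocol.

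For stubborn filaments, try loosening the outer lipids with 1% SDS for 15 minutes at room temperature before the acid. This step is borrowed from mycobacteria and may not help in foam, so check it against a slide without SDS.

Any remaining gaps may be dead or ribosome-poor cells, which are common in old foam. Fresh mixed liquor makes a useful comparison. For quantification, use filament length or grid intersections across at least 20 random fields, since branched tangles are hard to count individually.

If HRP labeling remains uneven, use the Cy3 probe on ethanol-fixed, pretreated foam. For routine abundance alone, a Gram stain with intersection counts is often enough.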